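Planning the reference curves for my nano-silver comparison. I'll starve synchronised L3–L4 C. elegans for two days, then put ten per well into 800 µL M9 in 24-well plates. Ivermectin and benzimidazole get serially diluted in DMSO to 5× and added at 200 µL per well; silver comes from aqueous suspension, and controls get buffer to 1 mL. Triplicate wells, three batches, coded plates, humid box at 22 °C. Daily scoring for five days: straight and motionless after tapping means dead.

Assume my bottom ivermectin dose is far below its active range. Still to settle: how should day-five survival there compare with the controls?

If the bottom ivermectin dose does nothing, any difference from the controls has to come from something else in the well. The dilutions are made in DMSO, and I'm adding 200 µL to 800 µL of M9, so every drug well contains 20% DMSO, however little drug it holds. The buffer controls and silver wells contain none.

Is that enough to matter? Worms generally tolerate around 0.5–1% DMSO, and prolonged exposure to several percent harms them. Twenty percent is about 2.8 M, a severe osmotic and membrane insult that would continue for five days. I'd expect it to kill most or all of them, probably within the first day or so.

I also wonder about starvation, since the controls will have gone seven days without food by the end. That may cost some animals, but starved larvae commonly last that long, so I doubt it would hide the solvent effect.

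So I expect day-five survival at the bottom ivermectin dose to be at or near zero, while most controls remain alive. Both reference curves would sit flat near complete mortality, making the drugs look extremely potent and the comparison with silver meaningless. I'd instead make 200× stocks in DMSO and add 5 µL per final millilitre, giving 0.5%, and check that the top doses stay dissolved. I'd bring the silver wells and a vehicle control to the same 0.5%, keeping a buffer-only control alongside. With that change, survival at the bottom dose should match the controls.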